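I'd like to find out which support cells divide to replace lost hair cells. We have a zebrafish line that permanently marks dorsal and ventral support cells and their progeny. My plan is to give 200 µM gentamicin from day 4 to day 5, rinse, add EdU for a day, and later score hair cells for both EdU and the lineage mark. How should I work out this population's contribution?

A quick reading could dismiss your marked cells as nondividing, or suggest that they turn directly into hair cells. Practical experience with day-long gentamicin is that EdU added afterward can miss the increase in labeled hair cells, so an unlabeled replacement may still have come from a division.

Settle the schedule before tracing. Give treated and untreated wild types 500 µM EdU on either days 4 to 5 or days 5 to 6, and fix each set after another 48 hours in plain medium, allowing about ten larvae per group. If just one interval yields extra labeled hair cells after injury, take it. If both do, label from day 4 to day 6. If neither does, check that hair cells died, that they returned and that the click reaction worked.

Then count hair cells carrying both EdU and the lineage mark, average per neuromast for each larva, and subtract the uninjured mean.

If you can't spare fish for the pilot, put EdU in with the gentamicin, chase for 48 hours, and report this population's contribution among hair cells whose precursors were labeled during exposure.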